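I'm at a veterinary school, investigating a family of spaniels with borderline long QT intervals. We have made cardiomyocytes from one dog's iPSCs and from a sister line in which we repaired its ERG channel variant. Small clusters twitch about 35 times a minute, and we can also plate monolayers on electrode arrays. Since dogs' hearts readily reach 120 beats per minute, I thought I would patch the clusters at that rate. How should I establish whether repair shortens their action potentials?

Choose the rate to suit these immature cells. At 120 per minute, clusters that repolarise late may still be refractory when the next pulse comes, and excluding them pulls the lines together. Even successful pacing can blur a difference, probably because it interrupts the late-diastolic depolarisation through which altered ERG gating influences the following beat. I would proceed as follows.

1. Commit to comparing APD90 both during spontaneous activity and during slow pacing, with a correction for the two comparisons.
2. Before any pulses, acquire one to two minutes of regular activity, injecting no current. These traces may hold your only sign of an effect.
3. Apply 3 ms pipette pulses at 1 Hz and 1.2–1.3 times threshold, waiting about a minute for a steady APD. Raise the rate only as much as needed to control both lines.
4. Step down towards 0.2 Hz until intrinsic beats interfere. Afterwards try 2, 3 and 4 Hz, logging the proportion captured.
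5. In each condition, use at least ten consecutive steady beats to calculate mean APD20, APD50, APD90, amplitude, cycle length and peak upstroke velocity. Measure take-off potential right before the upstroke or pulse, because maximum diastolic potential, which you should also report, can miss the drift.
6. If only spontaneous APD separates the lines, inspect their rates. A slower unrepaired line needs comparing at overlapping cycle lengths. An equally fast or faster one is unlikely to owe its longer APD to rate.
7. See whether unrepaired clusters have a higher take-off, slower upstroke and longer APD20, and whether pacing equalises take-off. Corroborate that pattern with deactivation measurements and with field potentials from monolayers paced near 0.8 Hz, where a difference may remain visible.

The explanation is provisional and drawn from few human lines. Repeat across clones and differentiations, and avoid assuming it holds in quiescent adult dog myocytes.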